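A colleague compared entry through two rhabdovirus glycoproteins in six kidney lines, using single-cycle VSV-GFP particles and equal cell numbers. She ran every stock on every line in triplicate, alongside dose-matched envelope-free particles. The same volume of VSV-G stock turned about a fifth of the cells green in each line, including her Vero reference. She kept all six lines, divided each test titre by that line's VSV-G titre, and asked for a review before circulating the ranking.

A VSV-G signal reflects two things together: how well that envelope enters and how well the cell supports the reporter core. Trouble arises when a line is poor at VSV-G entry specifically. Discarding it can hide efficient entry by another glycoprotein, and dividing by its weak control exaggerates its scores.

Here, VSV-G gave about the same fraction everywhere, well below saturation, so no ceiling is concealing differences. Nothing was discarded, and the denominator is effectively constant. Her usual analysis is sound, and she can finish it as follows.

1. Set a threshold for each line from its envelope-free replicates, and confirm that positives exceed it reproducibly.
2. Retain all six lines. VSV-G has already shown that the core works in each, so a negative with a validated test stock points to an entry block. There is no need for an additional broad control to qualify them.
3. Look at negatives again at about 72 hours. Repeat any saturated test condition with tenfold less stock, diluting further as required.
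4. Convert the green fraction p to m = −ln(1 − p). Calculate the titre as T = (m − m_background)/v, where v is the volume of stock added.
5. Divide by the VSV-G titre as planned, and rank the lines separately for each glycoprotein. Give upper bounds where nothing was detected, and treat differences within replicate scatter as ties.
6. Include the VSV-G values so that readers can see how even they are.

Scoring each stock against its own titre on Vero cells, provided they are susceptible, would give essentially the same order, because that also divides every line by a constant. She has no reason to redo the ranking. It can go out as a comparison of glycoprotein-mediated entry, with no claim about whether the parent viruses replicate in these cells.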